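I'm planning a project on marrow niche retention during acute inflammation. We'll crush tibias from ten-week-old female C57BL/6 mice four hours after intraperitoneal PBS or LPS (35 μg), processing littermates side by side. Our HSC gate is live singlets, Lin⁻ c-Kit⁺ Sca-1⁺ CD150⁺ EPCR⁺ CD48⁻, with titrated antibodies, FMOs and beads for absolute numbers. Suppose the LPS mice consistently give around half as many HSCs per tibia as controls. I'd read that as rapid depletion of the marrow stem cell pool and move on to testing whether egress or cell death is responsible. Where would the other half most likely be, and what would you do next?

A tibia holds perhaps several hundred to a thousand of these cells, and the whole mouse on the order of ten thousand, so a real halving means removing thousands in four hours. Blood normally carries only a handful. Even allowing for rapid transit into the spleen, that would be an enormous flux, and substantial mobilization after LPS generally builds over days. Death of half a mostly quiescent population this quickly also seems unlikely at a sublethal dose of roughly 2 mg/kg. Division is too slow to matter, since quiescent HSCs need more than a day to complete one.

Could recovery differ? Crushing, beads and littermates processed together make a consistent twofold handling loss unlikely. Surface proteins, however, can change within minutes to hours, and neither FMOs nor titration would reveal a cell leaving the gate.

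So which marker could lose me half? Sca-1 rises with inflammation, which would add cells. CD48 can rise with activation, but probably not enough this early. c-Kit can dim, though it starts bright and the shift should be visible. EPCR worries me most. It is cleaved from the surface by ADAM17, which inflammatory signals and thrombin activate rapidly, and a modest drop would push many HSCs below the threshold. EPCR also contributes to marrow retention, so its loss could precede egress without the cells having left yet.

I think the other half is most likely still in the tibia, now EPCR low or negative. I'm fairly confident of that, though less sure that shedding is the mechanism. Before testing egress or death, I'd reanalyze the same files without requiring EPCR, counting Lin⁻ c-Kit⁺ Sca-1⁺ CD150⁺ CD48⁻ cells per tibia and checking whether the EPCR negative gain matches the positive loss. Because Sca-1 induction can bring progenitors into that gate, I'd confirm with competitive transplants of equal tibia fractions of unsorted marrow. I'd pursue depletion only if long-term repopulating activity also falls.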